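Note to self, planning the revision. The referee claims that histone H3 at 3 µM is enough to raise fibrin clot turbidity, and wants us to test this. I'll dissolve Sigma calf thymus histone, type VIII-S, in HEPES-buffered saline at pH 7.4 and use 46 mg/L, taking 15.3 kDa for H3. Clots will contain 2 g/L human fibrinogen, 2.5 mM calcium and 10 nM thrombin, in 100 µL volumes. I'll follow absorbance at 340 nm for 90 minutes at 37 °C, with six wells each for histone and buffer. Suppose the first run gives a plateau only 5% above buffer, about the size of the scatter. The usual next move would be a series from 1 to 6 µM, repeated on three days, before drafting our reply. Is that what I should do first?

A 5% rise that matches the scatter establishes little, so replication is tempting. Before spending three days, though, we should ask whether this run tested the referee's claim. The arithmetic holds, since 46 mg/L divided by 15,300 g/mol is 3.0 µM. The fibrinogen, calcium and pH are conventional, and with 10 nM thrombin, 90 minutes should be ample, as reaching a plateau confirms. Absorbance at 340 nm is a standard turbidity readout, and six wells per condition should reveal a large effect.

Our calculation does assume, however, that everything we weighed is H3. Our reply would have to say that we added H3 alone at 3 µM, so we should see whether the bottle supports that sentence. Type VIII-S is an arginine-rich fraction of calf thymus histones. Bovine origin is little concern for such a conserved protein, but richness in arginine does not identify a particular histone. We can therefore vouch for neither the concentration of H3 nor the absence of other histones, and a claim of sufficiency needs both. Changing the dose or repeating the run supplies neither.

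Thinking alone would not reveal whether the impurity is slight or serious. Experimental evidence, so far limited, is what indicates that this preparation can consist mainly of H4 and H2 variants, with H3 only a minor part, though that may not hold for every lot. Mass spectrometry on a little of our powder would tell us, but we can answer the referee more directly by changing the reagent.

We should first obtain purified recombinant H3 of verified concentration and repeat the 3 µM comparison, at about 46 mg/L, using its exactly matched buffer because fibrin turbidity is sensitive to salt. The 1 to 6 µM series across three days should then use that material. I am confident in this order, although we cannot yet say whether pure H3 will raise turbidity.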